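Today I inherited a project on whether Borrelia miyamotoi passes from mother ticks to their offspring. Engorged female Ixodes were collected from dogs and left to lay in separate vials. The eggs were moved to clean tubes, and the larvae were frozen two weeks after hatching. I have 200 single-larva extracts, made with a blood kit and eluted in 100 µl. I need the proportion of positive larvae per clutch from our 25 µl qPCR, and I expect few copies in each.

Most people would start with a generous 10 µl of template, and after thinking it over, so will I. The mention of dogs made me pause, because ticks pulled off animals, even flat ones, can give extracts that silence a target completely. If I were testing the mothers, I would use 2 µl and count spike failures across 40–50 extracts. But these larvae hatched in tubes and never attached to anything, so that concern doesn't apply.

My real constraint is copy number. The best possible detection probability is 1 − exp(−Nv/V), with N copies in an eluate of volume V and a total of v tested. At ten copies per larva, two 10 µl wells give about 86%, while two 2 µl wells give only 33%.

I'll run 10 µl duplicates with the usual blanks and positive controls, then report each clutch's proportion with a binomial interval. Reports on inhibition differ among labs, so a few spiked extracts beside a spike-only well will serve as my ordinary check of the reagents.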